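A cytometrist would assume that a gentle detachment enzyme leaves surface markers alone. Yet macrophages given a long, warm Accutase treatment stain less for the marker CD11b, probably because it gets cut, and so seem to have had less.

Likewise, a yeast protein can cluster visibly under mild heat, yet be missing when stress granules are spun out of broken cells. Its attachment probably fails during lysis, while sturdier markers remain. Both times, preparation probably removes the evidence.

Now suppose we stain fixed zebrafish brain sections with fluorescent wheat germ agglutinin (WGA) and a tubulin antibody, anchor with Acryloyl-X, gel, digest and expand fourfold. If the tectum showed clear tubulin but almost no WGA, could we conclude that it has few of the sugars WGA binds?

Again a harsh step precedes measurement and favours whatever is firmly held. Digestion is our harvest, tubulin staining our sturdy marker, and WGA the possible casualty, so we could underestimate those sugars.

In mouse brain, WGA can anchor poorly despite bright staining, probably for want of lysines. Antibody survival doesn't predict it. Reports are mixed, and in fish this is a suspicion, so compare total signal in the same region before and after expansion. For mapping, start with biotinylated WGA and then acrylamide-modified streptavidin, each around 10 µg/mL overnight, before gelling. After digestion and washing, reveal the gel-bound pattern with 1 µM biotin-coupled fluorophore, beside a no-WGA control.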